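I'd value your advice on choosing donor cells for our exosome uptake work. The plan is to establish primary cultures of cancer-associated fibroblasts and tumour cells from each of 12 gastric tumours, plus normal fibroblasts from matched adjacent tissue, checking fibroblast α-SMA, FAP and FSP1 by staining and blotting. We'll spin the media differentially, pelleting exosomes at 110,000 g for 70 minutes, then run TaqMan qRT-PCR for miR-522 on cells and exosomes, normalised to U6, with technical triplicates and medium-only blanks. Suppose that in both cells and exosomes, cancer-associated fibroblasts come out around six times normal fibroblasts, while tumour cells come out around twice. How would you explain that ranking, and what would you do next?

Let's start with what ends up in each flask. Fibroblasts survive digestion, attach readily to plastic and tend to overgrow gastric epithelium, so our tumour cultures could contain some. If pure tumour cells sat at one and cancer-associated fibroblasts (CAFs) at six, roughly 20% CAF-derived RNA would give us two. That is plausible, so the tumour value is soft. But mixing pulls the cultures together, and tumour cells at two cannot lift CAFs to six. Contamination would therefore understate the CAF lead.

Next we follow the handling. Collagenase and trypsin clip surface proteins, but are washed out long before collection. Stiff plastic and serum activate normal fibroblasts, which would probably narrow the gap. Serum also brings vesicles, but miR-522 belongs to a primate-specific cluster, and our blanks cover cross-reaction. Tube losses should be similar across cultures, and the antibodies and fixative touch only parallel samples.

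The spin also pellets protein-bound RNA and small debris, which matters because U6 is nuclear and its level in our pellet may partly reflect cell death. To erase the CAF lead over tumour cells, we would need a threefold U6 bias, about 1.6 cycles. That could happen in pellets, but the same ranking in cells, where U6 is abundant, makes it an unlikely explanation.

So we take the ranking as real. CAFs most likely express more miR-522 as part of their tumour-conditioned state, and their exosomes mirror that, with no need to invoke selective packaging. The tumour cells' twofold could reflect their own expression, earlier uptake or residual fibroblasts. We choose CAFs as donors, with matched normal fibroblasts as controls, and stain tumour cultures for cytokeratin and FAP. Then we confirm vesicle identity and RNase protection, dose recipients with equal particle numbers, and look for mature miR-522 rising without its primary transcript, an effect that should shrink when we deplete miR-522 in the donors.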